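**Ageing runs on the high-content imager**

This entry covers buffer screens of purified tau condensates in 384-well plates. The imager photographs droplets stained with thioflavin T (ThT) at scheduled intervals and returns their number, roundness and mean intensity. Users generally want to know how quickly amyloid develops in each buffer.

Time each condition by its bulk ThT half-time on a plate reader, and never make droplet brightening a requirement. Condensates stain when fresh and may look unchanged while amyloid forms. How often this happens is uncertain, so validate any image score against bulk curves.

1. Read sealed wells containing 10–20 µM ThT every 15 minutes from mixing (440 nm excitation, 485 nm emission). Fix temperature and agitation, which affect kinetics, and avoid detector saturation, which mimics a plateau.
2. Subtract dye blanks containing any nucleic acid, since it can contribute fluorescence. Ideally, track drift with a variant that only condenses.
3. Normalise clear rises as (F − Ffresh)/(Fplateau − Ffresh) to remove the starting glow. Report when this reaches 0.5 across independent preparations.
4. Inspect traces, because one number may not fit. Split two-phase curves, extend unfinished runs, and log flat ones as no conversion detected.
5. Confirm new, unbranched fibrils by electron microscopy of fresh and aged samples, because fluorescence alone is not specific.
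6. Check that seeds accelerate the rise, as expected for amyloid, and that fibrils also form without dye.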